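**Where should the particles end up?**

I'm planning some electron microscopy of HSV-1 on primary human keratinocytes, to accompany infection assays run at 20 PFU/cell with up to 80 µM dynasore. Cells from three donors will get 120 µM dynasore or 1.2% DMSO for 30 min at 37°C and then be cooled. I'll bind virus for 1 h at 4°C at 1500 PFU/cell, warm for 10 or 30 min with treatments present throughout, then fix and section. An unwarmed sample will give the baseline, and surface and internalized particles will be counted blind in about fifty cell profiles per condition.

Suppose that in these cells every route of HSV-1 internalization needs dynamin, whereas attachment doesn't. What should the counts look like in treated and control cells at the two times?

The first concern is whether 1500 PFU/cell, 75 times the assay dose, could overwhelm the inhibitor. Dynasore acts on cellular dynamin, so extra virions do not compete with it. A small leak would admit more particles in absolute terms, but a similar fraction. Reversing the result would require a dynamin-independent route, which the premise excludes.

The medium and handling also deserve a look. Serum proteins bind dynasore, so serum-free medium and inoculum matter, although 120 µM maintained throughout gives some margin. Dynasore can also disturb cholesterol and actin, which would tend to reinforce the block. The DMSO is matched, and chilling disassembles microtubules reversibly in both groups, mainly delaying transport after entry.

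Sectioning could mislead because a virion in an arrested pit or surface fold can appear enclosed when the opening lies outside the section. This should add a modest background, far short of mimicking control uptake. Ruthenium red during fixation would identify compartments still open to the surface.

Unwarmed cells should therefore show essentially only surface particles, in similar numbers with either treatment. Controls should show some internalization at 10 minutes and more at 30, with surface counts falling. Internal particles may be enveloped virions in vesicles or naked cytoplasmic capsids, although uncoating can reduce the visible total later. Treated cells should stay near baseline at both times, with enveloped virions at the surface, some possibly in invaginations, and few of either internal form. The difference should be clearest at 30 minutes.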